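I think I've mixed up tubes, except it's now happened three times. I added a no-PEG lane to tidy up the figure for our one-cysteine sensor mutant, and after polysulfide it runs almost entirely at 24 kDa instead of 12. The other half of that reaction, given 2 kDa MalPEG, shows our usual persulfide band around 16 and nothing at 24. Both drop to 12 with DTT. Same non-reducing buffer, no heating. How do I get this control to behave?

Your tubes are probably fine, and so is the control. Most likely, polysulfide links two subunits through a sulfur bridge (Cys-S-Sₙ-S-Cys), which breaks during MalPEG labeling and leaves PEGylated monomers. Even a fully dimeric sample can then give your usual 16 kDa band. An ordinary disulfide dimer would survive MalPEG. DTT cleaves both the bridge and the sulfur link to PEG, so both return to 12 kDa.

The bridge structure and how it breaks are uncertain, and the alternative is that unblocked persulfide dimerizes while it waits or once SDS exposes the cysteine. That needs no heating, and leftover polysulfide encourages it.

To check, spin-desalt immediately before splitting, since polysulfide also consumes maleimide. Promptly run unlabeled, MalPEG and MalPEG followed by DTT aliquots side by side, without heating. Leave another aliquot in sample buffer as you did for the no-PEG lane, then add MalPEG to half. If that half runs at 16 kDa and the other at 24, labeling is breaking an existing dimer. Include protein without polysulfide, with and without MalPEG, where the PEG shift should survive DTT. Don't rely on blocking with N-ethylmaleimide, since it is also a maleimide and might break the same bridge.

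To see whether the dimer exists before SDS, get intact MS with and without iodoacetamide, and ask for the dimer range. A disulfide dimer weighs twice the monomer minus 2 Da, each bridging sulfur adds 32, and a trapped persulfide adds 89 to the monomer. Use electrospray if you can, because MALDI can show monomers for samples that are dimeric on gels. Size exclusion without SDS, compared with reduced protein, would also help, although it won't if your sensor is naturally dimeric.

For the figure, keep the no-PEG lane and report dimer as a fraction of dimer plus monomer. Call the 16 kDa band a DTT-reversible PEG adduct, here and in earlier runs with this mutant. It supports sulfur incorporation but does not establish a free persulfide before labeling. Give the wild type and any other variants their own no-PEG lanes, since they may behave differently. Leave an empty lane next to any DTT samples, because DTT diffuses sideways.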